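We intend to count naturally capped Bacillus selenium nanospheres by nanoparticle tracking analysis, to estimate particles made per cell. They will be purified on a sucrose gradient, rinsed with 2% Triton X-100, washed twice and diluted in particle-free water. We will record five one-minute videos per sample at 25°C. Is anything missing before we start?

Background counts from the diluent need not trouble you, as your water is particle-free. However, you are counting objects after treating the surface that keeps them separate. Even a wash that extracts very little can make surfaces sticky, if what it disturbs is essential.

The tracker would record each resulting cluster as one object, so you would underestimate production per cell.

On octanol-purified bacterial selenium, Triton can cause more aggregation than boiling 10% SDS while removing less of the lipid-rich cap. SDS is an uncertain substitute, inexplicably leaving diameter alone in some cases and increasing it in others. Evidence across labs is mixed, and gradient-purified particles may differ, so test yours.

Process three batches with and without Triton. Assay pellet lipid, protein and carbohydrate to learn what the rinse removes. Independently, compare sizes and counts, and search several electron microscope fields for clusters. Aggregation should appear as fewer, larger objects. If it does, drop the rinse.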